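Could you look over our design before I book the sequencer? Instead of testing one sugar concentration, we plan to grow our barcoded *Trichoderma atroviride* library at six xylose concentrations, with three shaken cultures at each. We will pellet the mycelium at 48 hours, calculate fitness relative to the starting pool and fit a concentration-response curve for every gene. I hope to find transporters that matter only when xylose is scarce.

Settle the culture format first, or you risk fitting curves to noise. With this species, expect a replicate correlation of only about 0.1 for liquid mycelium scored against the starting pool. Newly formed conidia from agar reach about 0.6. Severe pathway defects show up either way, but your transporters may have milder effects.

Take one low xylose concentration and a matched glucose control, and run each in triplicate in liquid and on agar. Use a single spore stock and prepare all starting samples alike. Harvest the liquid as planned. Give the plates 84 hours at 28 °C, check that they sporulate on so little sugar, and sequence barcodes from the new conidia.

Then score xylose against glucose, and compare replicate correlation, scatter and loss of known xylose-pathway mutants. Nobody has pinned down why plates correlate better, and some of their edge may disappear in this comparison.

Keep your shaken cultures if both formats do comparably well. If plates remain clearly superior, run the series spore to spore at concentrations that support sporulation.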